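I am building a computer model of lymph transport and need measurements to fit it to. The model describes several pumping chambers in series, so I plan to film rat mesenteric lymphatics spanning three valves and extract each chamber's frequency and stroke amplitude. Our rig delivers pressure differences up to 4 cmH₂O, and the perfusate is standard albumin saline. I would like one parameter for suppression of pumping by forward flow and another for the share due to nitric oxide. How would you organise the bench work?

First, divide the work between two preparations: two-valve segments in your usual perfusate, and three-valve segments with 1 mM L-arginine in the lumen. Most vessels of either kind show flow inhibition. Unsupplemented three-valve segments seldom do over your pressure range, so your present design could yield a sensitivity near zero from perfectly healthy tissue.

The suspected reason belongs in your model. Wall shear equals 32μQ/(πD³), with viscosity μ and internal diameter D, and the flow Q equals ΔP divided by the summed pipette and vessel resistances. A longer vessel or finer tip therefore gives less stimulus at the same ΔP.

For the long preparation, dissolve the arginine in saline with 0.5% albumin and fill the lines and pipettes as well as the vessel. For both preparations, match the pipettes for resistance, using tips of roughly 100 µm outside diameter. Allow 45–60 minutes of settling at 3 cmH₂O and 37°C, and keep albumin out of the recording superfusate.

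Film two minutes at each inlet/outlet setting of 3/3, 4/2 and 5/1 cmH₂O. Then restore 3/3 for up to ten minutes, excluding anything that stays below 75% of its starting amplitude.

Fit native sensitivity from the short segments. Obtain the nitric oxide share by repeating their run after 20–30 minutes in 100 µM L-NAME. Treat the long segments as a separate, enhanced condition. Their arginine competes with the inhibitor, so residual suppression could be mistaken for a second pathway. Using 1 mM L-NAME instead would progressively weaken contractions by itself.

Should a recording stay flat, check that 1–10 µM acetylcholine cuts frequency by around 30% in the absence of blocker, and that a short segment responds to flow. Passing both checks points towards insufficient shear.

The evidence is modest and shear was not measured directly, so pilot this, ideally measuring Q. Do not reuse the parameters for mouse vessels or thoracic duct.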